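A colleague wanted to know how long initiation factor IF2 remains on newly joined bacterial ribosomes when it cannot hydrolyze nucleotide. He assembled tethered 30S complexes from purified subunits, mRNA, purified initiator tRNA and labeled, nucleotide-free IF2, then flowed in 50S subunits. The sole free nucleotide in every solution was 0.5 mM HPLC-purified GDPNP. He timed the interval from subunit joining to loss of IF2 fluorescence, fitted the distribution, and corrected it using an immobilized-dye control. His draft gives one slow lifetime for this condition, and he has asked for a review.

Confirm the bleaching correction first, because with such long events it can change the answer more than anything else. The control should use the same labeled protein, imaging buffer and illumination as the experiment. The corrected lifetime is τ = 1/(1/τobserved − 1/τbleach). When bleaching is about ten times slower than departure, the adjustment is around a tenth. When the observed lifetime approaches that of the control, he is mostly timing the dye and needs less light.

A reviewer might also wonder whether one nucleotide condition is sufficient. That concern arises when GDPNP and GTP are present together. Kinetic evidence from EF-G suggests that a factor can remain on the ribosome while exchanging analog for GTP, which then permits release. Stalls in such mixtures grow longer as the analog's share increases. His solutions, however, contain only purified GDPNP, and his IF2 started out empty. Whether or not IF2 can exchange nucleotide on the ribosome, there is no GTP to rescue it. His design suits his question, and the remaining checks are routine.

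He should verify that every scored trace has a single IF2 fluorophore and a clear joining event to start the clock. Molecules still bright when acquisition ends should stay in the dataset as censored observations, and the movies should run for several slow lifetimes so that the tail is represented.

The fit should use maximum likelihood on individual durations. He should compare one exponential with two, keeping the second only if it clearly improves agreement with the survival curve. For the uncertainty, he should resample both the experimental traces and the bleaching traces, repeating the fit and correction each time.

If those checks hold, the analysis should be accepted as written. The figure legend should identify the value as the IF2 residence time after joining in 0.5 mM GDPNP, and give the temperature and event count.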